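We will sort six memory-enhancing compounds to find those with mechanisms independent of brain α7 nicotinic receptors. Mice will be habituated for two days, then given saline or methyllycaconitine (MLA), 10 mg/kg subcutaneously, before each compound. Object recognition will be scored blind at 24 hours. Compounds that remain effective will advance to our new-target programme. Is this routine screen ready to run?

The advancement rule rewards a treatment's failure, although that treatment has a barrier to pass before it can act. Poor passage then looks exactly like biological irrelevance. Worm researchers can wrongly dismiss a fatty acid because the free form in food fails to restore development, while its ester succeeds, possibly by entering more easily.

Here, MLA held back by the blood-brain barrier could let ordinary α7 agonists through the screen as novel compounds, particularly since some need well under a fifth of the receptors.

This dose may occupy only about 16% of brain α7 receptors, so surviving it is no proof of independence. Its record differs among labs, so establish blockade locally before screening.

1. Measure forebrain occupancy by radioligand binding for MLA and NS-6740, using about four mice per dose and the screen's route and timing.
2. Adopt a nearly saturating blocker. NS-6740 at 10 mg/kg should give about 98%.
3. Confirm that it blocks a known α7 agonist and alone alters neither memory nor exploration.
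4. Give it ten minutes before a low, effective dose of each compound, and advance those that still work once you have confirmed in vitro that they give no α7 current with NS-6740 present, since some α7 allosteric modulators turn this blocker into an activator.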